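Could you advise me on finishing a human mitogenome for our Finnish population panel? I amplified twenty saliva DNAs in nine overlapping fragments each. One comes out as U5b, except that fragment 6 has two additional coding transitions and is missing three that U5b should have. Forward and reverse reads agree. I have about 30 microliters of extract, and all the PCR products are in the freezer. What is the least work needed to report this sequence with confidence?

Human mtDNA is inherited without recombination, so all nine fragments from one person must tell the same ancestry. Five discrepancies in one fragment suggest that you have joined DNA from two people, and they don't tell you which is your participant.

Start at your desk. List the differences from the reference and mark every gain and loss relative to U5b. Look for another lineage that explains them, especially among your other nineteen samples, and check whether its markers stop at the ends of fragment 6.

Next, score the whole sequence against each lineage, ignoring private variants. Each conflict earns 3 for a coding transversion or indel, 2 for an ordinary coding transition, 1 for a coding hotspot or ordinary control-region change, 0.5 for a control-region hotspot, and nothing for unstable control-region repeat lengths. Take the smaller sum. Follow up anything from 3, and treat 6 as a strong sign of a mosaic.

Your minimum at the bench is two new PCRs from the extract. The frozen products would just repeat any swap. Sequence fragment 6 from end to end, including overlaps, and read another fragment at sites separating the two lineages. Don't skip that second reaction. Although the outlier is usually the foreign piece, fragment 6 could be your only correct one, and repeating it alone would seem to confirm a mostly wrong genome. If you can spare the DNA, spot-check every fragment, as several may have been exchanged.

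Assign each result a lineage on its own. If both are now U5b, replace all of fragment 6. If fragment 6 stands and the other changes, redo the genome. If both repeat and fit a single lineage, report the variants as private. If two lineages remain, look into contamination or nuclear copies.

Finally, check the finished sequence for expected markers and compare raw reads across overlaps. Search the batch for the donor, watching for near-identical genomes, and see whether it received your participant's fragments in return.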